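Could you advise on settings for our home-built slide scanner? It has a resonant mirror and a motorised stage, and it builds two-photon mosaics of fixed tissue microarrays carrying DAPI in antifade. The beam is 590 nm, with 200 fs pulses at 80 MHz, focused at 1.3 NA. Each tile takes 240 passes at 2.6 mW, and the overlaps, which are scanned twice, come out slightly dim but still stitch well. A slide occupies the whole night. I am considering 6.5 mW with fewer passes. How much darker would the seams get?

Your seams should look much as they do now, provided you stop at the same photon count. Their darkness depends on the total bleaching per tile, which changes by r^(b−s), where r is the power ratio and b and s are the bleaching and signal exponents.

Borrowing the cubic law would predict about 16 times faster fading and 2.5 times the dose. Mounted DAPI with pulses like yours is better described by b between 1 and 2, with s around 1.7. Your 2.5-fold increase should give roughly 2.5–6 times faster fading and 4.7 times the signal. That means about 50 passes and 0.5–1.3 times the dose. Work with the higher figure.

The basis for that range is narrow, so verify it on your scanner. Record fresh tiles at 2.6, 4.5 and 6.5 mW, correcting for laser drift. Extract the signal S and fading rate k per pass, and take the fastest setting with acceptable k/S. Then stitch a small mosaic at matched counts and examine its seams. Go higher only after checking for saturation.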